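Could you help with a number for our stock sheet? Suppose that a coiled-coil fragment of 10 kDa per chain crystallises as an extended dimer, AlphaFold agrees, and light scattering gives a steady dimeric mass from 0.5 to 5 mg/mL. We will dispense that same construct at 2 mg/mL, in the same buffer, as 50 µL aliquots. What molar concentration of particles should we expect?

You have three methods in agreement, so I first asked whether one mistake could get past them all. Evolutionary biologists meet this when several reconstructions of an ancestral protein date a mutation too early because all draw on the same sparse set of sequences.

Such agreement misleads when the answer depends on whatever the methods jointly miss. With coiled coils, that is shape. Crystallisation and prediction can favour an extended dimer, probably because rival packings are close in energy, while the dissolved chains fold back into a short four-helix dimer of equal mass. A claim about length would therefore need solution X-ray scattering.

You are only counting particles, however. Yours could well be folded back, and each would still contain two chains, as light scattering establishes for this construct, buffer and concentration. Divide 2 g/L by 20,000 g/mol as usual, and enter 100 µM dimer on the sheet.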